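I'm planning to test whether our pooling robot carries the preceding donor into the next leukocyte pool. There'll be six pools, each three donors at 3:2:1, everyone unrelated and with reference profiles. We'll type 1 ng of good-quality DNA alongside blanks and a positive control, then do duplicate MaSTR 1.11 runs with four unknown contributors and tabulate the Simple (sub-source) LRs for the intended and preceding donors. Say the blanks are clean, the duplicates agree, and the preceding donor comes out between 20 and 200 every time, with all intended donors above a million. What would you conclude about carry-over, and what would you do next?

The robot's tips and surfaces could transfer leukocytes, but later steps can also create apparent support for a trace donor. Extraction and typing reagents might introduce DNA, although clean blanks argue against general contamination. Good DNA at 1 ng makes poor template an unlikely explanation, and unrelated donors remove the concern about family resemblance.

What does amplification add besides copies of true alleles? It produces stutter and uneven peak heights. Three donors already cover many common alleles, and their stutter covers further positions, so much of a stranger's genotype can fit within an uncontaminated profile.

Then what does specifying four contributors do? It makes room for carry-over, but also obliges the model to fit a fourth person when there may be only three. That component can absorb stutter and imbalance, with missing alleles treated as masked or dropped out. Ideally, absent people would receive LRs near or below one, but imperfect modelling of a nearly empty component risks giving them modest positive support.

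Agreement between duplicates shows computational repeatability, and would preserve any such bias. The intended donors' large LRs concern strong components and say little about the fourth. Six results between 20 and 200 would be persuasive if the LRs were well calibrated here, yet their consistency fits either steady carry-over or a shared modelling effect. The missing information is what someone who cannot be present would score.

I would therefore regard carry-over as suspected but unestablished, and test known non-contributors against the same six mixtures with identical four-person settings and the same Simple LR. Use a few hundred random profiles from the appropriate population, which requires no new bench work.

If these commonly score as high as the preceding donor, the observed LRs do not demonstrate carry-over and give no reason to alter the robot, though transfer below detection remains possible. If the preceding donor consistently sits in the extreme upper tail, treat carry-over as supported, strengthen the wash or tip-change step and repeat the pooling test.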